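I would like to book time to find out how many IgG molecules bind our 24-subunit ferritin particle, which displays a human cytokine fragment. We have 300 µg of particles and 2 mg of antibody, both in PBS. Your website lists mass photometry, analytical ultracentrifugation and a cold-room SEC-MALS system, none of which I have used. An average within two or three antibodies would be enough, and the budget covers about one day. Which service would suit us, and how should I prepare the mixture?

Book mass photometry. It needs only micrograms, fits into half a day and should count 150 kDa antibodies to your tolerance.

The main risk is IgG bridging particles into clumps, so add dilute particles to excess antibody. Try 10 nM particles with 0.25, 0.5 and 1 µM IgG in filtered PBS, mixed on the day for 15 minutes. Dilute about twentyfold immediately before measuring, as weak binders fall off. Measure each component alone too, then divide the single-particle mass shift by 150 kDa and look for a plateau.

Bring both stocks unmixed, and avoid filtering mixtures, which hides clumping. If it persists, Fab will count accessible sites, though that may exceed the IgG number. Ultracentrifugation is the fallback for weak binding, whereas SEC-MALS risks losing complexes on the column.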